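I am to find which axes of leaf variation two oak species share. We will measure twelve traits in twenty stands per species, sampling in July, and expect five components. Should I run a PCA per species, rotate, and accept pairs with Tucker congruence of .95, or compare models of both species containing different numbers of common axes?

The first route judges sameness from estimates made in isolation. Each such estimate bends toward its own sample's noise, and rotation can leave a common pattern blended with a local one, so identical structures come out looking different. Here, one leaf toughness axis present in both oaks could score .89, and I would report a divergence that never happened. How large the shortfall would be for leaves, I can't say.

I'll take the second route, since missing .95 is weak evidence against sharing even after the most favourable rotation. I'll standardize within stands and fit everything together, forcing five, four, and so on down to zero components to have identical loadings across species. Then I'll keep as many common axes as cost almost no explained variance, check that different starts agree, and inspect the neighbouring models.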